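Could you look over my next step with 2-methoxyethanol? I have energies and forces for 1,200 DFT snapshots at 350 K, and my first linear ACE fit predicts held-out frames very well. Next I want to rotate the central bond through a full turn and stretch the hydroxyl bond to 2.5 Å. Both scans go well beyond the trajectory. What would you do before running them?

Inspect your one-body terms first. If they came from the average training energy, the model believes atomizing your molecule costs nothing. Held-out frames slightly favor that choice, yet it can spoil the stretch and even turn a rotation barrier into a trough.

Run each element as a lone atom in its ground spin state, keeping your DFT settings. Freeze the one-body terms at these energies and refit to forces and binding energies, meaning each total minus the sum of its atoms' energies. Subtract only once, and disable centering and intercepts.

Use an inner cutoff on the many-body functions, plus low-degree pair functions for repulsion. Tune the smoothness penalty against both validation data and a few extended DFT scans, giving up some force accuracy if that removes false wells. Finish by checking new scans and snapshots from the model's own dynamics against DFT, since this advice rests on few molecules.

Treat the far end of the stretch as qualitative. A reliable dissociation energy requires fragments in the training set.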